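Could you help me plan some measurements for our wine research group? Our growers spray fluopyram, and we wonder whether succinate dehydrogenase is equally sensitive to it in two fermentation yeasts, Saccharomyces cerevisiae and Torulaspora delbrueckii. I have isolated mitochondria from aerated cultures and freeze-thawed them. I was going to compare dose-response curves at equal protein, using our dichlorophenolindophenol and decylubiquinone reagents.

Leave out the decylubiquinone and measure succinate:cytochrome c reductase, which works with the yeasts' own quinone. Fluopyram targets the quinone site, so an added competitor would weaken its effect, possibly more in one yeast than the other.

Load equal uninhibited succinate dehydrogenase activity, since differences in activity can move the IC50 even at equal protein. Use 20 mM phosphate at pH 7.4, 0.1 mM EDTA, 10 mM succinate and 0.5 mM cyanide, without antimycin. Preincubate in this mixture, then with a broad fluopyram series at constant DMSO. Add 45 µM oxidized cytochrome c, follow 550 nm and subtract the rate surviving 15 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the solvent-only rate and h is the slope.

Next, titrate both yeasts on 20 mM glycerol-3-phosphate, which reaches complex III through native quinone independently of succinate dehydrogenase. A much higher IC50 supports your intended target, while a nearby value leaves complex III as a possible contributor.

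How much your original assay would understate potency is uncertain. To check, see whether 80 µM decylubiquinone relieves partial inhibition relative to a similarly supplemented vehicle control. Your IC50s will be specific to this assay, so test effects on fermentation separately.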